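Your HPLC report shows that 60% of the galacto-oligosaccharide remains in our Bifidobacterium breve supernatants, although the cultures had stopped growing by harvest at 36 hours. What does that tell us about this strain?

Most likely the strain uses only part of the galacto-oligosaccharide (GOS) mixture, since B. breve strains differ in the chain lengths and linkages they can handle. However, the total alone can't establish that, because growth may have stopped with usable sugar left. There are three main possibilities:

- Selective use would show as some peaks disappearing while others match the uninoculated medium. A GOS richer in the depleted fractions should then support more growth.
- Acid inhibition is likely if the final pH was around 4.5 or lower, especially with 2% sugar or more. Reduce GOS to 0.5% or increase the buffering.
- Another nutrient may have run out, particularly if the pH stayed higher and a lactose control stopped at a similar density. Try more yeast extract or peptone.

Start by measuring the pH of leftover supernatant and comparing the individual peaks. Account for lactose and glucose separately, as they could explain much of the apparent consumption if included in the total.

If that doesn't settle it, adjust the spent medium to pH 6.5, add concentrated sugar-free nutrients, filter-sterilise and reinoculate, alongside a portion with added lactose. Further GOS loss means the culture conditions were limiting. Good growth only with lactose means the strain can't use what remains.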